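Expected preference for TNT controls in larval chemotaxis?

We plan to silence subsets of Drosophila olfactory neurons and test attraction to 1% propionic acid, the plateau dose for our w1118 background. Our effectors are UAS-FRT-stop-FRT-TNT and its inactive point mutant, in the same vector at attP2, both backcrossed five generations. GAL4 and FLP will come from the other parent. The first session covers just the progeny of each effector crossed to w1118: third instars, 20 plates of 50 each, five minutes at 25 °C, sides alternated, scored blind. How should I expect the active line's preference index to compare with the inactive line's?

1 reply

It comes down to whether these larvae can make active toxin in neurons that matter, since cleavage of synaptobrevin is the only intended difference between your lines.

UAS constructs can be transcribed weakly without GAL4, and because the light chain is an enzyme, a little can have an effect. That would deserve thought with plain UAS-TNT. In yours, however, basal transcripts run into the stop cassette before reaching the coding sequence. You would need readthrough of an already weak signal, in the relevant cells, sufficient to impair transmission. That is possible in principle, but a poor basis for predicting a behavioural deficit.

Could the cassette have been removed? Excision needs FLP, and neither the effector parent nor w1118 supplies it, so there is no maternal recombinase in the egg either. Keeping FLP in the other parent for later crosses also means your effector stocks have had no occasion to accumulate flipped copies.

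Insertion effects should cancel, since both sets of progeny carry one copy of the same vector at attP2, with the same marker dose. Five backcrosses leave some linked background, but the final cross makes that heterozygous over w1118, masking most recessive differences. A plateau dose could conceal a small shift in sensitivity, which would only bring the two scores closer together. Alternating sides and blind scoring deal with the obvious directional biases.

As for how close they should look, counting noise with 50 larvae gives a standard deviation of roughly 0.1 to 0.14 in the index per plate. Real plates usually vary more, so with 20 per genotype, a gap between means of several hundredths, or even around 0.1, would be unremarkable.

Expect both lines to be clearly attracted, near your usual w1118 value, with the active line's preference index indistinguishable from the inactive line's. I would be quite surprised by a substantial difference, and would run the session as you have planned it.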